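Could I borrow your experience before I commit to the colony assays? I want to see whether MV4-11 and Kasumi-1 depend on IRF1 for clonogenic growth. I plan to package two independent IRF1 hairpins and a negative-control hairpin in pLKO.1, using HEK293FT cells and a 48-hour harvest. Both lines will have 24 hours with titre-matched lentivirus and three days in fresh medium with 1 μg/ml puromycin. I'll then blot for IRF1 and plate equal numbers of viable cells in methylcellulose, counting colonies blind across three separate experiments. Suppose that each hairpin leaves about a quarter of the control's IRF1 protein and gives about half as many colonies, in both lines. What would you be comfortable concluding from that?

pLKO.1 integrates and expresses its hairpin continuously, so knockdown should persist as colonies grow. Puromycin enriches for transduced cells, and plating equal viable numbers means you are comparing their ability to form colonies.

IRF1 is interferon-inducible, so I do wonder whether the virus could raise your baseline. But the vector doesn't replicate, any response to entry should be fading three days after its removal, and your control gets the same titre and selection. To create a false result, the response would have to differ substantially between the control and both IRF1 hairpins, which I have no reason to expect. Your blot also measures the actual difference in IRF1 at plating, so that doesn't change my reading.

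Two independent hairpins agreeing makes an off-target explanation unlikely, and you would have that in both lines across three blinded experiments. I'd be comfortable concluding that IRF1 is needed for full clonogenic growth of MV4-11 and Kasumi-1, with roughly 75% depletion halving colony formation. I would go ahead with the assays.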